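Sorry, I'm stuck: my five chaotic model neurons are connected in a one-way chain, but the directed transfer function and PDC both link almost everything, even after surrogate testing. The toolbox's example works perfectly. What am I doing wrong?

Most likely you're fitting a linear model to strongly nonlinear dynamics. DTF and PDC both rest on a linear autoregressive model, which is usually what generates toolbox examples. When it can't represent a neuron's dynamics or inputs, it can borrow information from the others, creating false links well beyond the nonlinear connections. Shuffled or independently phase-randomised surrogates destroy all coupling, so those links still pass. This doesn't happen in every nonlinear system, so confirm it with the checks below. Also, DTF includes indirect paths by design, so ten forward links would be correct for your chain. Only PDC should give four.

I'd check these in order:

1. Test the pipeline. Simulate a linear five-node chain with the same length and settings. If PDC fails, check array orientation and the source and target convention. Then run your neurons uncoupled from different initial conditions. More than about 5% significant links across runs points to the test, often from not correcting across frequencies.

2. Look for synchrony. If the neurons nearly copy one another, even at a lag, no method can reliably recover the chain. Sweep the coupling upwards from zero, with slightly different parameters for each neuron.

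3. Add independent noise inside the equations. These methods assume each node has its own random input, which deterministic simulations lack. Start at around 1% of the signal's standard deviation. Noise added afterwards doesn't do the same job.

4. Check sampling and model order. Using every integration step makes the fit ill-conditioned. Downsample to a few points per spike, avoid narrow filters and compare orders up to about 50 by BIC. If the residuals still contain spikes or autocorrelation, the model is missing the dynamics.

If the linear chain works but weakly coupled, noisy neurons don't, switch to partial mutual information on mixed embedding (PMIME) or the closely related multivariate transfer entropy, for example in IDTxl with a nearest-neighbour estimator. Use lags covering your longest delay. If that recovers the chain across runs while PDC stays dense, distrust the whole PDC network. PMIME can itself fail when coupling is confined to a frequency band. Convergent cross mapping suits a strictly deterministic system, though it also reports indirect links.

Before any of this, perturb neuron three and rerun with identical initial conditions and a fixed time step. Only neurons three to five should change. Otherwise, the bug is in your coupling code.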